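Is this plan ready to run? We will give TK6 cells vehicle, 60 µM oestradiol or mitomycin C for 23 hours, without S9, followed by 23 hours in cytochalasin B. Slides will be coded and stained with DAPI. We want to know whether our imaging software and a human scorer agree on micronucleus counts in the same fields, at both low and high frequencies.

**Best answer**

You are applying a standard timetable to slowed cells, which can make a delayed effect look like none. Something similar happens when methane-producing cultures lag, for unknown reasons, on isotope-labelled hexadecane and are harvested before their DNA carries enough label.

Your oestradiol slides may indeed sit at background. Calling that compound negative would require a 48-hour exposure before the cytochalasin step, since recovery doesn't replace treatment time.

But an early deadline misleads only when you draw conclusions about what the treatment can do. You are comparing two readings of identical fields, and a micronucleus that never formed is missing for both readers alike. Vehicle supplies your low counts and mitomycin C your high ones, wherever oestradiol falls. Go ahead with the 23-hour exposure and compare the paired counts.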